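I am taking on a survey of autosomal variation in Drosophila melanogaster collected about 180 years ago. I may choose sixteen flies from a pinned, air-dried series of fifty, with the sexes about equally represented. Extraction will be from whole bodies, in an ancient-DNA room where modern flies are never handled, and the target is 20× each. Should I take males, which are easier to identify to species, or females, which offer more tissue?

Contamination from living stocks is what everyone will ask about, but the separate room deals with that equally for either choice.

What I need to think about is using size as a guide to surviving DNA when the specimens were simply left to dry. Size tells me what was there at death. What remains also depends on how long enzymes and microbes had water to work in, and a plumper body plausibly gives them longer.

A live female weighs about 1.8 mg and a male 1 mg. By taking females I might therefore be selecting for decay, and end up with fewer genomes good enough for diploid calls.

For flies like these, preservation appears to beat starting mass. The weak libraries tend to be female, and one male can hold enough DNA even after nearly two centuries. With sixteen females I would budget for eight weak genomes, possibly more at this age, and with sixteen males for about two. Half depth on the X costs nothing in an autosomal survey, so males are my choice.

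The evidence is thin, though, other labs' findings are mixed, and the drying account is untested. I'll begin with four males and three females, sequence them shallowly, and compare autosomal insert length, mapped fraction and duplication. That should expose any large reversal in this series. Unless I see one, the other nine will be males, and the three females get first call on the spare reads.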